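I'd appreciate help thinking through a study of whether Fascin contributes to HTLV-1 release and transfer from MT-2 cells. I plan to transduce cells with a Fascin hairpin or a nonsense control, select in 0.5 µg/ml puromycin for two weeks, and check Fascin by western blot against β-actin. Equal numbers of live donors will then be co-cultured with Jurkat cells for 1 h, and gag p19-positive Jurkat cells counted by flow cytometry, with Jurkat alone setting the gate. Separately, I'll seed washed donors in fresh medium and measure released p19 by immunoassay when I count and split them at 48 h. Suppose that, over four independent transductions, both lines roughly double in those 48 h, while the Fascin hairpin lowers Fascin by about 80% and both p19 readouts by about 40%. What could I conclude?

Let's put the two donor lines side by side and ask what differs besides Fascin. Both have been transduced and selected, and both express a hairpin, so those burdens should largely cancel. What might not cancel is toxicity from the Fascin hairpin itself, since fewer healthy donors would give less p19.

How much would we need? To explain a 40% fall through cell loss, we would need roughly 40% fewer producing cells averaged over the collection period. But we start with equal numbers, and both lines roughly double in the same 48 h over which we measure release. The transfer assay also starts with equal live donors and lasts only an hour. Small differences in growth could hide within those counts, but nothing close to the size required, so we can set toxicity aside.

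Next, what does a p19-positive Jurkat event represent? Jurkat alone gives us the background, but we still need to exclude the very bright MT-2 cells and conjugates with a cell label and singlet gating. With that routine separation, we are measuring acquired Gag. After one hour this means bound or internalized material, which suits a question about transfer, although it does not establish productive infection.

Finally, all four transductions share one hairpin sequence, so an off-target effect would repeat too. Nothing here points to one, and an 80% knockdown makes Fascin the likeliest explanation. A second hairpin or a resistant Fascin rescue would secure the attribution.

We can conclude that the results support a contribution of Fascin to HTLV-1 p19 release and transfer from MT-2 cells, with knockdown reducing both by about 40% and donor death or slower growth not accounting for it. Because the two readouts fall together, lower transfer may simply follow from lower virus output, so we would not yet claim a separate role at the cell contact.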